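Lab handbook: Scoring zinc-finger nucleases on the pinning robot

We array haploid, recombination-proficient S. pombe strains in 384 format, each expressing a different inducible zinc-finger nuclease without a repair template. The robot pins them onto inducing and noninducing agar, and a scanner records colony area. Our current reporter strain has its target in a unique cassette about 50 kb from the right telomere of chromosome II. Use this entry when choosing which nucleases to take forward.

Colony area reflects how well cells recover from a break, and recovery near a dispensable end can be almost complete. Degradation runs inward, sometimes about 20 kb, to a repeat that gains a new telomere by recombination.

1. Check for essential genes distal to the target. If there are none, look inward to the first essential gene for repeats shared with other ends, because a unique cassette does not prevent rescue.
2. Build the screening strain with the target at lys1. Essential genes on both sides prevent survival by loss of the arm. Avoid flanking direct repeats, which offer another repair route.
3. Pilot an active and an inactive nuclease. Run qPCR across the site within hours, normalized to an uncut locus, to establish that cutting and poor growth go together.
4. Divide induced by uninduced area, then by the same ratio in a no-site strain, to correct for expression toxicity. Smaller values indicate greater activity.
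5. Retest nucleases rejected in the old strain, because large colonies there could have concealed efficient cutting.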